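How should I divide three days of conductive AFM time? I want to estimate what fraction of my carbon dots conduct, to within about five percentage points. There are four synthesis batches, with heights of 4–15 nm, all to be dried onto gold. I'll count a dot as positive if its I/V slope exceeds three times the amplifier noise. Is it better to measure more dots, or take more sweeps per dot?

Your count treats anything above electronic noise as a property of the object, although the contacts are only nanometres apart. If the arrangement itself can produce positives, replication just narrows the error bars around a biased number.

Here those positives would come from leakage between the tip and the gold, inflating the conducting fraction and perhaps favouring the batch with the smallest dots. With other particles, this can happen up to about 20 nm, some ten times tunnelling range. The cause is unsettled and not every lab sees it at such heights, so treat it as a possibility to test for your dots.

Spend the first day finding the height above which a slope can be ascribed to a dot. Measure vaterite and gold particles spanning 4 nm to over 20 nm, prepared like your samples and probed with the same tip type and settings. Plot low-bias slope against contact height, and mark where vaterite becomes indistinguishable from noise while gold remains conductive.

If enough dots stand above that mark, use the other two days on more dots, aiming for about 400, and state that the fraction applies to that height range. List shorter ones as undetermined.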